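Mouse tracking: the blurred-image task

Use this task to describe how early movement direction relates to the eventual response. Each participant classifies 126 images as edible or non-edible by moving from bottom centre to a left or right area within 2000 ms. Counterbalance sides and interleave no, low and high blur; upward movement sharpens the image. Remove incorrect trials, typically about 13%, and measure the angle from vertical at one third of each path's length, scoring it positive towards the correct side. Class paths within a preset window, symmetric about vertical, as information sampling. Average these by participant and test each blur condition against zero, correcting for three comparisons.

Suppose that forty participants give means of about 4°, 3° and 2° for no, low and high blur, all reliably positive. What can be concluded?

Because only correct trials remain, the correct side is also the chosen side in every analysed path. Could removing 13% of trials manufacture the positive angles? If early direction were unrelated to the response, errors would come equally from paths leaning either way, and removing them would leave the mean at zero within the symmetric window. Exclusion shifts the mean only if paths that lean towards a side tend to finish there, which is the very relationship being described. It would matter for a claim that early movement tracks the true category regardless of choice, but that is a different question.

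Conclude that, on correct trials, even near-vertical movements classed as information sampling lean slightly towards the eventual response by one third of the path. This holds at all three blur levels, and counterbalancing rules out a fixed left or right preference. Sampling movements therefore already carry information about the coming choice. Report the fall from 4° to 2° descriptively, since tests against zero do not establish differences between conditions.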